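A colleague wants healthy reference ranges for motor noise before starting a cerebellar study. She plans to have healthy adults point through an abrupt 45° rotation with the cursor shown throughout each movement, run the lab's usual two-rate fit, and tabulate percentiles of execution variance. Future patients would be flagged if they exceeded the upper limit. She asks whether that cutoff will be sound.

Most people would start with constant noise, which suffices for learning curves. However, variance rises during adaptation, so her cutoff could be inflated. The accompanying rise in group-mean lag-one autocovariance suggests planning noise. She should add a fitted multiple of the fast state's mean square, predicted from the model and schedule alone, to fast planning variance. Error scaling remains just as much a candidate and needs fitting too. She should then base the ranges on fits that reproduce both residual time courses around onset, and recheck those in patients, where the pattern is unconfirmed.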